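A well of dendritic cells given no antigen can still light up a self-reactive T cell reporter. The cells probably display pieces of their own copy of the target protein. Feeding them more barely increases the signal, so a receptor that truly recognises it fails the test. Any screen that demands an increase can miss real positives when its blank is already stimulated.

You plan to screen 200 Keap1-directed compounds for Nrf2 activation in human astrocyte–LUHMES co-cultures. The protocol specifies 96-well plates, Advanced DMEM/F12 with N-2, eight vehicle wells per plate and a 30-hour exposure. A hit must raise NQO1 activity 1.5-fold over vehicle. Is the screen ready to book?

Your vehicle wells stand where the unfed cells did, and your threshold could discard good compounds just as theirs discards good receptors. Your background comes from the medium, however, so you can keep the cells.

This formulation can push astrocytic Nrf2 to an apparent ceiling, for unknown reasons, leaving even established Keap1-directed activators at about 1-fold. Extra wells won't restore the response, and the baseline rises even without cAMP or GDNF.

Before booking, try Neurobasal with B-27 alongside your current and maintenance media, using astrocytes alone with vehicle or 10 nM CDDO-Me for 30 hours. Take forward a medium that retains the maintenance baseline and a clear response, and show us that differentiation and induction hold in co-culture.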